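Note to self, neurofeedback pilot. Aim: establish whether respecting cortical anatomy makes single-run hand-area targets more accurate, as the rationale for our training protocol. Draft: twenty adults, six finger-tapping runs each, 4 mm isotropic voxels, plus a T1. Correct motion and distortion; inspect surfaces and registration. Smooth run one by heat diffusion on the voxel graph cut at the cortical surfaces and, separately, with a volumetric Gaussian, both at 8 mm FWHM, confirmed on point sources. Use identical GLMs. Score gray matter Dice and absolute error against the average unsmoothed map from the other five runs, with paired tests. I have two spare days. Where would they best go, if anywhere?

At 4 mm, a voxel is thicker than much of the cortex and can straddle both banks of the central sulcus. Cutting the graph cannot undo that mixing, so the anatomical benefit may be modest, although this limits the effect without biasing the test. Motion, distortion and misplaced surfaces are already addressed. The reference comes from five other runs, so it shares little noise with run one, and identical GLMs with paired tests make good use of twenty participants.

The harder matter is what a win would mean. The reference is unsmoothed, and finger tapping produces a strong, compact response. An 8 mm kernel lowers that peak and spreads its edges, possibly costing more accuracy than noise reduction returns. Both scores could therefore favour whichever method alters the map less. Matching FWHM on point sources does not exclude this, because a kernel confined to a thin, severed ribbon can have the stated width while averaging far fewer voxels than a Gaussian. Coarse voxels make it especially plausible that some nodes retain few neighbours.

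Graph diffusion could thus win simply by smoothing less, while a narrower Gaussian, or no smoothing at all, did equally well. The two drafted conditions cannot separate that outcome from a real benefit of anatomy, which is the claim the training protocol would rest on. Further registration checks or more participants would leave the ambiguity intact, whereas resolving it requires only rerunning the existing pipeline.

The two days should go to a sweep of smoothing widths for both methods, from no smoothing through roughly 2, 4, 6 and 8 mm, with the same scoring and thresholding rule. Each method's best width should be chosen on the other nineteen participants and scored on the one left out. If graph diffusion beats both the best Gaussian and the unsmoothed map, the anatomical rationale is supported. If either alternative matches or beats it, the protocol should use that simpler option and drop the claim that anatomy improves targeting at this resolution.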